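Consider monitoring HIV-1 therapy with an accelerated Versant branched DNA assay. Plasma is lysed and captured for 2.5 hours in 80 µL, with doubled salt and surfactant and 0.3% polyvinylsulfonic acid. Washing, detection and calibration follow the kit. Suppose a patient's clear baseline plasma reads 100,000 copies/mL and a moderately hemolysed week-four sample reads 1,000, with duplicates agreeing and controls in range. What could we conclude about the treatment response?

In a branched DNA assay, we capture viral RNA on a well and build layers of probes onto it, ending with an alkaline phosphatase label. The light produced tracks the amount of RNA captured. The extra salt and polymer speed hybridisation, and we read both samples against calibrators under the same conditions.

We might wonder whether hemolysis lowered the second result, since heme can inhibit PCR. Here, however, there is no polymerase to inhibit, the lysis conditions inactivate released nucleases, and hemoglobin is washed away before we measure light. To explain the decline, moderate hemolysis would have to remove 99% of the signal, which is implausible. Ordinary assay and biological variation, roughly threefold, is also far too small.

We can therefore conclude that viral load has fallen about a hundredfold, or 2 log10, in four weeks, which is a good early response. At 1,000 copies/mL the patient is not yet suppressed, so we would continue therapy and routine monitoring, expecting fewer than 50 copies/mL by about six months.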